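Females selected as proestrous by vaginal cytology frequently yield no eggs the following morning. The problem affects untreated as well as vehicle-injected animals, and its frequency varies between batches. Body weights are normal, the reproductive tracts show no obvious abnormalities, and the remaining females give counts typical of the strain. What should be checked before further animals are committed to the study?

Check staging first, since a single smear often misidentifies proestrus.

1. Smear daily at the same time for two cycles and select regular cyclers with predominantly nucleated cells and few leukocytes. Have the failures' slides reread blind.
2. Check light timers, night light leaks and afternoon disturbances against the affected batches, since these can disrupt the LH surge. Allow two weeks of acclimatisation and handling.
3. Examine eggless females. Tease open both oviducts fully and note where any eggs lie, since those ovulated early may have left the ampulla. Fresh corpora lutea suggest missed eggs. Large follicles and a ballooned uterus suggest ovulation is still pending, while the absence of all these signs suggests misstaging.

Pilot the changes in a few females, confirming a cornified smear before collection, although this does not prove ovulation. If failures persist, measure LH in serial tail samples around lights off.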